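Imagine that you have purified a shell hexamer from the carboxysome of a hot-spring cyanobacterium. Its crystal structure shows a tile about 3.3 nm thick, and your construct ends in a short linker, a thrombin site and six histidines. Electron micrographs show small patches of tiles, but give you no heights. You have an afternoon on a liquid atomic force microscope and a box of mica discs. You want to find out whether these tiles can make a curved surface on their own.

The standard move is to remove the tag for fear of artifacts, and here that can create one. Mica is negatively charged, so the trimmed protein may not stick. You add magnesium, pile on protein, and finally get flat sheets. Yet direct adhesion may be what made them flat.

So your most important decision is to keep the tag, the linker and the thrombin site. Think of them as a mooring line that holds the sheet near the surface with enough slack to bend. Check which face carries that line, because it will probably face down.

Next, give the histidines some charge by working at pH 6.5, with no divalent cations. Choose phosphate or MES, which support extended curved assemblies of carboxysome proteins.

Deposit 50–100 ng. You want islands, with bare mica as your zero. If nothing lands, lower the pH by half a unit or add a little protein before reaching for magnesium. Go gently, because an empty surface can quickly become a full one.

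Rescan over tens of minutes, up to about an hour, adjusting time and monovalent salt as needed. Glutaraldehyde can disrupt the sheets, so omit it. Patches also rearrange, so never average scans taken minutes apart.

Now measure. A layer roughly a nanometer taller than your tile suggests tethering. Draw a section through one patch and take arctan(rim rise / horizontal distance) as its slope. Relief far below 3.3 nm argues against stacked tiles, and bending in a lone island argues against crowding.

With spare samples, try another linker or a short lysine tag, and see whether a related protein with the same tag stays flat. These checks matter because the evidence comes from one family and from C-terminal tags. You may not resolve individual subunits, some proteins stay flat even when tethered, and curvature on mica does not prove curvature inside a cell.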